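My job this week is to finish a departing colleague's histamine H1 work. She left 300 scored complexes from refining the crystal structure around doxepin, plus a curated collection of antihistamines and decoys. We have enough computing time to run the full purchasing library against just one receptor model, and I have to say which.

Most people would start by deleting everything where doxepin has turned around or lost its aspartate contact. That could cost me the best pocket, since doxepin is absent during screening, and even a perfect pose can leave a worse pocket than the crystal's.

I'll fingerprint the residue contacts of the 25 highest scorers, cluster them into a few groups, and take the leader of each, loners included. Those and the crystal will compete at ranking antihistamines ahead of decoys. Strange poses aren't proven to be generally better, so the winner must also succeed on antihistamines I've held back.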